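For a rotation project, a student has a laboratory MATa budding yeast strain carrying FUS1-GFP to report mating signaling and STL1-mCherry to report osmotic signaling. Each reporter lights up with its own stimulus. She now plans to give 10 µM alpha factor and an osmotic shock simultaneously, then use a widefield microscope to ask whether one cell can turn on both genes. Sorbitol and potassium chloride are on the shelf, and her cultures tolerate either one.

**1. Which osmolyte should she pick, and why?**

She should pick KCl. Sorbitol seems the gentler choice because it is non-ionic, but tolerating it alone says little about tolerating it with pheromone. After two hours of combined treatment, she should expect to lose about a third of her cells in 1 M sorbitol and only around one in twenty in 0.75 M KCl. Dead cells stop making GFP and can emit red light that passes for mCherry. They would suggest that the two responses exclude each other, although living cells can mount both.

**2. How should she prepare the treatment and confirm that it is tolerated?**

She makes normal-strength synthetic complete medium with 1.5 M KCl (1.12 g per 10 mL) and 20 µM alpha factor, then adds one volume to one volume of log-phase cells. Alongside it she runs an untreated culture and each stimulus separately. Before treatment, after two hours, and at her last time point, she stains samples with 0.01% methylene blue and counts several hundred cells per condition. The dead fraction is the blue count divided by the total count. If it greatly exceeds one in twenty at two hours in KCl, she uses the controls to choose which dose to cut, for example taking the salt down to 0.5 M. Her own counts are essential, because the guide values come from a single strain background and the cause of death is unresolved.

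**3. What must she do before interpreting a red-only group?**

She must establish that it is alive. She removes dead cells by a test that does not depend on GFP or mCherry, reports the fraction removed, and examines identically treated cells lacking both reporters for false signals. She also follows induction for about three hours, because salt delays the mating response and a late cell can be mistaken for a suppressed one.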